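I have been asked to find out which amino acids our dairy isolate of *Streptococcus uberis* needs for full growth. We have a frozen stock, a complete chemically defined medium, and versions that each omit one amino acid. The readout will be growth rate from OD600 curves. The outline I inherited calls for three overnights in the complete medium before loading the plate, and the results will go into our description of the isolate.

Would I still be describing the same isolate after three overnights? In its relative *S. agalactiae*, defined medium can enrich mutants of the fatty acid synthesis repressor FabT within one to three cultures. That evidence covers one strain background and one recipe, so it may not carry over. If it does, I could be reporting a mutant's growth rates.

For now I will grow three colonies separately overnight in Todd Hewitt, dilute into fresh broth, and harvest at OD600 0.4, keeping reference pellets. After two washes in medium without amino acids, I will inoculate at 0.05. The plate will be their first chance to grow in defined medium. I will skip the first one or two doublings, fit the linear stretch of log OD, and record lag separately.

Selection could still happen in the wells, so I will sequence *fabT* from whole inoculum and endpoint populations and look for mixed peaks.

I can also test the inherited outline by sequencing triplicates after one and three passages in each medium. If they stay wild type, preculture in defined medium is reasonable.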